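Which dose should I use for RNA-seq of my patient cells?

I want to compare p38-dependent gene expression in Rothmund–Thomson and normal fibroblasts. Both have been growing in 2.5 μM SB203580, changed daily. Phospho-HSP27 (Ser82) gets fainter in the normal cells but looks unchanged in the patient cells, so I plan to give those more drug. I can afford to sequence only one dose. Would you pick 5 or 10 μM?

You may already have the right dose. Phospho-HSP27 can stay high in Rothmund–Thomson fibroblasts with p38 blocked, probably through another kinase. Escalating could fill your comparison with off-target expression changes.

This behavior is only thinly documented, so test your own lysates for total MK2, p38's immediate substrate. Look for two bands around 45–50 kDa in the vehicle lanes. If treatment removes the upper, activated one and leaves the lower in both strains, sequence both at 2.5 μM. If the upper band survives, troubleshoot your stock and feeding schedule first.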